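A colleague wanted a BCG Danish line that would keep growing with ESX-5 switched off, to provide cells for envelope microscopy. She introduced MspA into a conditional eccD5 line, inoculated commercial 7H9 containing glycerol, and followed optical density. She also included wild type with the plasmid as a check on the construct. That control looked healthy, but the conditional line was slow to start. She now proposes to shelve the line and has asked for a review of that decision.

Retest the line in medium with no added copper and no added zinc. Either metal, at its normal 7H9 level, can inhibit an ESX-5 conditional strain expressing MspA, so taking out copper alone is insufficient. Her control could not reveal this, because wild type tolerates the porin while the conditional strain can suffer even unrepressed.

For one litre, she should combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Iron, albumin enrichment and Tween also stay out. Even wild type will grow more slowly and less densely, so comparisons belong within one medium. If growth is inadequate, 40 mg/L ferric ammonium citrate goes back first, as iron is the tolerated metal.

She needs conditional and wild-type cells, each with porin or empty vector, each with and without repression. Antibiotics must match, since kanamycin can chelate copper and mask sensitivity. She should give the repressed cultures 100 ng/mL anhydrotetracycline for three days, wash every culture, start at OD600 0.01, and renew the drug weekly.

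Parallel cultures should receive about 4 µM copper, 3.5 µM zinc or the standard iron, one at a time. These matter because the evidence comes from one M. tuberculosis strain on glycerol and remains unconfirmed in BCG. An unrepressed porin line that lags behind its vector counterpart points to metals.

The line is rescued if it keeps pace with unrepressed controls under repression, the repressed vector line stays inhibited, and nothing grows without glycerol. An immunoblot should confirm continued EccD5 depletion. She should also verify that the lipid PDIM is present, since losing it raises permeability independently. Very late growth may reflect adaptation or suppressors.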